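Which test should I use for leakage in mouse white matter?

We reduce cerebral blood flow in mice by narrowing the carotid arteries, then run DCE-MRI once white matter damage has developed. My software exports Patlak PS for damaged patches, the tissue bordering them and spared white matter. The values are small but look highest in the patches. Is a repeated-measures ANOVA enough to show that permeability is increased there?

That would test leakage per tissue volume. PS is permeability multiplied by vascular surface area, and chronic low flow can remodel the vessels, so either factor could have changed.

Export the Patlak intercept as well, which is fractional plasma volume (vp). Use each region's mean curve, keeping ventricular fluid out of the masks. Then see which way vp moves in your patches and borders. Groups studying human lesions get opposing answers, and mice may differ again.

Check on a scatterplot that the regions share a range of vp and have similar linear relationships with PS. Then run these in R:

`mmrm(PS ~ region + us(region | mouse), data = d)`

`mmrm(PS ~ region + vp + us(region | mouse), data = d)`

Publish the regional differences and confidence intervals from each, together with the vp values and the vp effect.

An excess that persists supports higher permeability, though it falls short of proof. If it goes away, don't conclude that the barrier is intact. Damaged tissue can lose vessels while the remainder widen, leaving less wall for a given amount of plasma. Adjustment then removes too much. To isolate permeability, you would divide PS by an independent surface estimate, perhaps from vessel architecture imaging.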